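A cell biologist would naturally assume that a drug blocking the enzyme AKT leaves its abundance alone. Yet long exposure to certain inhibitors can lower total AKT, for unknown reasons. Anyone dividing phosphorylated AKT by that total gets an inflated answer, since halving the denominator alone doubles the result.

Yeast geneticists similarly measure DNA repair by dividing colonies from a cut DNA molecule by colonies from an intact circle. A circle bearing chromosome-end repeats can fail in cells short of the enzyme Pif1, probably because the repeats hinder its upkeep. A depressed control count flatters repair.

Each yardstick changes across the very comparison that it is supposed to serve.

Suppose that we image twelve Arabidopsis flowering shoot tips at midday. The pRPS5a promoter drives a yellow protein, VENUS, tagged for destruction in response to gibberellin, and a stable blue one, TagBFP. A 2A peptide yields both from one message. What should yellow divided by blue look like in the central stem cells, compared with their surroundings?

Again, everything rests on two measurements keeping step except for the effect of interest. If they don't, division can manufacture a difference. Blue is the yardstick here, and location replaces drug or mutation.

Expect a central dip, even if signaling is uniform. That prediction comes from the reporter itself, whose ratio falls there without any destruction tag. Reading the entire dip as hormone action overstates stem-cell signaling.

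Yeast workers can swap their faulty control, but here the cause is unknown, so no replacement color is assuredly safe. Instead, map the ratio in matched plants lacking the tag, using identical microscope settings. Calculate center over periphery for every plant, then divide the sensor average by the control average. Resample plants from both lines to get a confidence interval. Only a value convincingly below one supports extra signaling in the stem cells.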